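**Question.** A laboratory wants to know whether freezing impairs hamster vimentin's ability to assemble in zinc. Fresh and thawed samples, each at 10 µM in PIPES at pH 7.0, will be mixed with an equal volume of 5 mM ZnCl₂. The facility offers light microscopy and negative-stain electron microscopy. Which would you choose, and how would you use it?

**Model answer.** One option requires capturing the product on a surface and discarding the liquid. Capture depends on a material's properties, so something abundant can appear rare. Thus cartridges miss much of the organically bound metal in river water at natural pH, because its charged carriers pass through.

Here the capturing surface is the grid. Zinc-induced bundles probably attach poorly or rinse off, and even fixed reactions show only scattered, uneven material. Both samples could look inactive, concealing any damage from freezing.

I would choose light microscopy, because zinc bundles are large enough to see directly. I would mix 5 µL of each solution on the slide, apply a coverslip and wait 15 minutes without drying. I would then compare wide, unwashed fields by differential interference contrast and confirm the fibres with fluorescently labelled vimentin, reserving electron microscopy for NaCl-assembled controls.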